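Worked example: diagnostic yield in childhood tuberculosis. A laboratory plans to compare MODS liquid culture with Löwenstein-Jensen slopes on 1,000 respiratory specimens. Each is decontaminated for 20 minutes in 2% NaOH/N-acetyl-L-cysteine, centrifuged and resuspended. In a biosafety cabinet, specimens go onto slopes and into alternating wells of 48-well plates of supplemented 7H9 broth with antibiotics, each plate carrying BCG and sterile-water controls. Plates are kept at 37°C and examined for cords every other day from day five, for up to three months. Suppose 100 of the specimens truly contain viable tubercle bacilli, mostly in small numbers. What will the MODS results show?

A culture turns positive only if a living bacillus survives processing and reaches the medium. Sodium hydroxide kills some tubercle bacilli, centrifugation leaves some behind, and each well receives only part of the sediment. Specimens with very few organisms can therefore be missed. These are the ordinary limits of culture, however, and the slopes share them. Broth generally recovers small inocula better than egg medium, and microscopic cords appear well before visible colonies.

The concern particular to MODS is carry-over between wells. With 900 truly negative specimens, even a 1% transfer rate would add nine false positives, and BCG can also form cords. For that to happen, liquid or aerosol must pass from one well to another. Here, inoculation takes place in a cabinet, specimens are separated by unused wells, and most positive inocula contain few bacilli. Growth is read through the bottom of the closed plate, so repeated examination needs no further pipetting. The water controls would also help reveal a recurring problem. Carry-over should be too rare to distort the comparison.

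MODS should therefore detect most, but not all, of the 100 positive specimens, with the exact number depending on how sparse the bacilli are. It will probably find somewhat more than Löwenstein-Jensen and find them sooner, in roughly one to three weeks against three to eight. The water controls and nearly all truly negative specimens should show no cords.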